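An enzymologist whose kinase still clings to its substrate after washing would naturally assume that the complex is intact. Yet washing probably removes bound ADP. Added ATP then frees the kinase unaided, and the regulators that normally assist look redundant.

Cell biologists get similar false comfort from histones, which stay in a chromatin fraction while the loosely attached regulator YAP1 leaks away, unless cells are crosslinked first. In each case, what survives isolation says little about what was lost.

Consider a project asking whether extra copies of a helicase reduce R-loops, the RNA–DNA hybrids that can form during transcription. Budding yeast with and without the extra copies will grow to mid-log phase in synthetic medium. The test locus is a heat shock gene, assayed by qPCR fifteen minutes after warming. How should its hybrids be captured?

Purifying DNA for the standard S9.6 antibody assay would again put isolation ahead of measurement. The paired RNA could depart as ADP and YAP1 do, with stable hybrids elsewhere supplying the histones' reassurance. That assay can miss acutely induced hybrids despite a good positive control, probably through their instability. Both strains might look blank, and the helicase irrelevant.

Nucleotide can be reloaded, but a lost R-loop cannot be faithfully rebuilt, so borrow the YAP1 remedy. Express FLAG-tagged RNase H1, which seeks out hybrids, crosslink the still-warm cultures with 1% formaldehyde for ten minutes, and immunoprecipitate the tag. Compare strains once the reference strain shows heat-dependent signal above intergenic DNA and warmed empty-vector cells.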